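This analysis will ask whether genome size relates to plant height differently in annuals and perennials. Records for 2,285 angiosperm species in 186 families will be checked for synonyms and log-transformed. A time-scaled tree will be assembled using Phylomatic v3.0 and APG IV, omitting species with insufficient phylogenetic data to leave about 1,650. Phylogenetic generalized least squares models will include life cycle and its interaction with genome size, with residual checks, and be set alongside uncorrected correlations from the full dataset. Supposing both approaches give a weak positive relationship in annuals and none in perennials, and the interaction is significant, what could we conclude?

The phylogenetic models will omit roughly 635 species, or 28% of the dataset, and those lost may come disproportionately from poorly studied groups. This would matter most if the two approaches disagreed, because the effect of correcting for ancestry could not then be separated from the effect of changing the sample. Here, the same pattern would appear with and without those species, so their omission is an unlikely explanation for it.

We would therefore conclude that the relationship between genome size and height differs with life cycle. Annuals with larger genomes tend to be slightly taller, even after allowing for shared ancestry, while perennials show no detectable trend. The significant interaction supports this directly, because it tests the difference between the slopes.

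We will report both slopes with confidence intervals, expressing each as the percentage change in height per doubling of genome size. The association in annuals would leave most variation in height unexplained, and these comparative data would not establish that a larger genome causes taller growth.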